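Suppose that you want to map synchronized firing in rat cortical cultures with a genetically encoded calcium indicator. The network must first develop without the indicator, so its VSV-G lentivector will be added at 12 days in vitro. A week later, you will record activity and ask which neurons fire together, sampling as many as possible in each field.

Vector alone leaves many established neurons unlabelled, and their firing will be missing from your map. Adding fresh bovine testicular hyaluronidase (Type I-S) with the vector increases the fraction transduced. Compare 0, 10 and 30 U/mL in sister wells, leaving it on for at least two days. These doses alone cause no detectable extra death, but higher ones can kill cells. Whether physiology is preserved is unknown, so after a week compare firing as well as neuron survival and labelling. Adopt the lowest dose that usefully improves coverage, provided it neither costs neurons nor alters activity.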